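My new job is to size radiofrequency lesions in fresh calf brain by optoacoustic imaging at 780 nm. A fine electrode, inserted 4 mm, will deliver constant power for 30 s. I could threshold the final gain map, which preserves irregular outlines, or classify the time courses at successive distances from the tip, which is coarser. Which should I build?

What bothers me is that the treatment alters the path of the measuring light. With delivery changing underneath it, a reading can shrink even as the effect grows.

Brain beside the electrode will coagulate first and scatter more. A threshold could exclude it while accepting warm, intact tissue farther out, giving me a detailed but false outline.

Under ultrasound ablation, coagulating brain can lose signal at this wavelength while still heating, probably through loss of light. That isn't found consistently between labs, and with an electrode it's only my suspicion. Time courses will reveal either direction, so I'll build those. After a 10 s baseline, I'll average relative gain in 0.5 mm shells, fit exponential heating curves to the power-on frames, and flag interrupted rises. Before quoting any sizes, I'll check on sections that the flagged shells are the coagulated ones.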